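Dear student,

Things that merely keep company with a structure are easily counted as part of it. When milk-secreting organelles are extracted with carbonate, some soluble casein still floats with their membranes, possibly because it is clumped or trapped. It then passes for membrane-bound protein, since flotation cannot tell the difference. That brings me to your project.

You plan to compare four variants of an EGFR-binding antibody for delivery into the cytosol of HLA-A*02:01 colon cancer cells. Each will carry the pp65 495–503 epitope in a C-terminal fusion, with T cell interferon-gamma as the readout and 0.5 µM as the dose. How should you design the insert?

Your T cells, like that flotation, will accept a bystander as the real thing and give too high an answer. Your stray casein would be antibody that settles its epitope into surface MHC-I without ever entering. Even a useless variant could then look promising.

A better extraction buffer solves the casein problem, but yours must be solved at the cloning stage. Ending on residue 503, the C-terminal anchor, permits outside loading, so clone 480–516. One extra residue would block that loading, but presentation after uptake requires at least seven, and 13–16 native residues serve best. Before ranking anything, check that three hours at 4 °C gives background, and that an escape-deficient version stays silent after eighteen hours at 37 °C.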